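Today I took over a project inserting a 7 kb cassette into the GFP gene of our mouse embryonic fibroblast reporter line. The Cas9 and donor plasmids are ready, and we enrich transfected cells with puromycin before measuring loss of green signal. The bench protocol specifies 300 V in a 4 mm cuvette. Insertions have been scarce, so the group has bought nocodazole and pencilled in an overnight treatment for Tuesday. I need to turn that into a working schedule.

I cannot simply put the overnight treatment in front of the bench protocol. Arrest makes fibroblasts much easier to kill by electroporation, and I should expect to lose most at 300 V, while 250 V should spare around four-fifths. Loss of microtubules might explain this, but the cause is unproven.

First, I will add 0.7 µg/ml nocodazole at 6 pm and harvest at 9 am. Fifteen hours matters, because longer arrest lowers pulse survival and shorter arrest can leave fewer cells after selection.

Second, each cuvette will get about two million cells and 20 µg plasmid in 250 µl Opti-MEM. I will use ethanol-washed DNA near 2 µg/µl, which helps survival with large plasmids.

Third, I will start at 250 V, or 625 V/cm, with two 10 ms square pulses separated by 10 seconds. I will also try 225 and 300 V. Next-day survival is the live pulsed count divided by the live count from equally seeded, arrested, unpulsed cells. I will adopt whichever voltage gives the most live transfected cells.

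Fourth, I will test skipping the arrest, since it raises knock-in only a little. Untreated cells will get 7 µl of 2.5 mg/ml nocodazole within the 250 µl mixture. That makes 70 µg/ml and about 3% DMSO. The hundredfold jump from the culture dose is intentional, as 40 µg/ml or less is unlikely to help. These cells get the usual 300 V, drug-free plating and fresh medium after 15–18 hours. This route could give about four times the apparent knock-in.

Finally, I will enrich with puromycin, score at about day ten, and run PCR and sequencing across both junctions. Large deletions also extinguish GFP, and resistance can persist without correct insertion.

The evidence covers just one reporter line, and other laboratories have had mixed results. I will compare against a cuvette containing 7 µl DMSO before committing our stocks.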